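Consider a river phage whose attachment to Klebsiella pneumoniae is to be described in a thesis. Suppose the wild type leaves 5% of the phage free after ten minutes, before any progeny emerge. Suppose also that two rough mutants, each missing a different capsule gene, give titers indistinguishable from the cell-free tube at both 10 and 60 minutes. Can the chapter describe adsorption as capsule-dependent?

Begin with the bookkeeping. Phage leave the supernatant by attaching to cells or through losses unrelated to cells. The cell-free tube accounts for the latter, so the fraction attached is one minus the ratio of sample titer to control titer. For the wild type, that is 1 − 0.05 = 0.95. For each mutant at each time, it is approximately 1 − 1 = 0.

Interpretation becomes difficult when a rough mutant gives a value well above zero. Such cells can still carry large polysaccharide, as K7 ΔwcaJ does while adsorbing most GH-K3 phage within an hour, so their binding need not indicate a second receptor. Because labs see different outcomes, each phage and host needs its own comparison.

Here the supposed readings supply it. Slow attachment would accumulate by 60 minutes, and none appears. A peculiarity of one deletion is unlikely to be shared by the other. A gel would help interpret residual binding, but there is none to interpret. The usual inference holds, and the chapter should report capsule-dependent adsorption.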